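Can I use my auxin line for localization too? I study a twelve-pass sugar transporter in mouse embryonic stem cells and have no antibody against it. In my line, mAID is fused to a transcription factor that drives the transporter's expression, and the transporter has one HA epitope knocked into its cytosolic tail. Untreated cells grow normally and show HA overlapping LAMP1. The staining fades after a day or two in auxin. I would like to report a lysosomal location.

Co-staining the existing line is what most people would do, and it is right here. A separate imaging line becomes necessary when the membrane protein itself carries the degron, which can strand most of it early in the secretory pathway without slowing growth. Your degron is on the transcription factor, and the transporter already has only a small epitope. Go ahead with untreated cells, set background using HA-negative cells, and measure the fraction of each cell's signal inside the LAMP1 mask. Call the compartment late endosomal or lysosomal, since LAMP1 marks both.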